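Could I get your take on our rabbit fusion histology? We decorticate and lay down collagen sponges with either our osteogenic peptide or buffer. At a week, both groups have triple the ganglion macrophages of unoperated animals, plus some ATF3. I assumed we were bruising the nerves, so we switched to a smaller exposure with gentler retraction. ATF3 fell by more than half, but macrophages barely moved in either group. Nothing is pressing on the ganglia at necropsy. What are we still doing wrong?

Probably nothing. The likeliest cause is the collagen sponge, which both groups receive. Macrophages resorb it and can also accumulate in nearby ganglia and nerves without apparent contact. The fall in ATF3 suggests that gentler handling did reduce nerve injury, so the unchanged counts argue against bruising as their main cause. Similar counts with buffer argue against the peptide being responsible.

Unoperated animals can't tell you which part of the procedure matters. I'd consider these, in order:

- The sponge's effect may vary with species and product, so confirm it by omitting the sponge. If counts fall, try a saline-soaked one to separate collagen from buffer, check endotoxin, and try another lot or carrier if needed.
- Decortication and muscle stripping create an inflamed bed close to the ganglia. If they reproduce the rise without a sponge, treat it as the model's baseline.
- Residual nerve injury may play a smaller part, because even a careful exposure damages dorsal ramus branches. Macrophages ringing ATF3-positive neurons would support this.

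Start with the tissue you have. Compare operated levels with distant ganglia, if collected, since a rise everywhere suggests a systemic response. Count macrophages per area in the capsule, neuron-rich regions and spinal nerve separately, blind to group, and check on H&E whether inflammation tracks from the graft bed towards the foramen.

Next time, keep the smaller exposure and compare exposure alone, exposure with decortication, and decortication with a buffer sponge. Four to six rabbits each is a reasonable pilot, with the animal as the unit of analysis. If you can afford only one extra group, choose decortication without a sponge. Fewer macrophages there despite similar ATF3 would implicate the implant. Until then, report the buffer sponge as a likely contributor that you can't separate from surgery. I wouldn't decorticate less to lower the counts, as that risks your fusion rate.

Also collect ganglia at your fusion endpoint, usually five to six weeks or later. A rise that is subsiding by then fits resorption and normal healing, whereas persistence with ATF3, inflammatory gene expression or hindlimb sensitivity deserves investigation. For the peptide's safety, the comparison that matters is against the buffer sponge, reported with a confidence interval.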